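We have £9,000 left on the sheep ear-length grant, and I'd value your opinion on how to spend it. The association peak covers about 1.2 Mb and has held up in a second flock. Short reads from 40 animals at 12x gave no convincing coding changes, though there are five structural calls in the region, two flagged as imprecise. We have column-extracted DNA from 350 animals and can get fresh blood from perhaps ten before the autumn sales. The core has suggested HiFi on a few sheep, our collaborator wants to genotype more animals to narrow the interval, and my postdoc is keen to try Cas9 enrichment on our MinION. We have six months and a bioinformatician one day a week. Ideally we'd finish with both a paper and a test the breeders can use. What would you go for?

I'd do HiFi on four to six sheep, then genotype the best candidates in all 350. A regulatory or structural variant is plausible, and long reads should resolve those imprecise calls and reveal what short reads missed.

Bleed all ten into EDTA before the sales and freeze aliquots at −80°C. Choose opposite homozygotes at the peak for sequencing, and record their ear lengths. Meanwhile, have your bioinformatician check which structural calls track the associated haplotype. If the peak includes HMX1, test the known downstream enhancer duplication first, as that could save most of the sequencing.

Subject to quotes, allow £5,000 for HiFi at 15x to 20x, £2,500 for genotyping and £1,500 in reserve. Aim to have candidates by month three. Your column DNA is fine for junction PCR, KASP or copy number assays, and adding 10 to 20 SNPs across the interval gives your collaborator the fine mapping too.

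Design junction assays from the assembled HiFi haplotypes. Even a trait-linked call can sit at an intact site, because reads from sequence missing in the reference may land on a matching repeat. If HiFi reveals such sequence, add it to the reference and remap your 40 animals to see which calls disappear.

Genotyping alone may stall on long haplotypes. Cas9 enrichment is awkward across 1.2 Mb, but becomes attractive once you have one or two small targets.

Even without proof of causality, a resolved haplotype and a marker validated in both flocks should support a paper and a breeders' test, though it would need rechecking in other breeds.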